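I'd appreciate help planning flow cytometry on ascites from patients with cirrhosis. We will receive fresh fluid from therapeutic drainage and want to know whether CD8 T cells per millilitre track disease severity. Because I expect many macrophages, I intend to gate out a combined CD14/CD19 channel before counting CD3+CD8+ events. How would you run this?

A cytometer's CD8 count is whatever survives the preceding gates, and a combined exclusion channel removes every positive event regardless of lineage. Cirrhotic ascites contains CD8 T cells that carry CD14, so your design would discard them along with the macrophages.

I would proceed as follows.

1. Detect CD14 independently of CD19, and block Fc receptors before staining.
2. Remove macrophages and cell pairs by requiring lymphocyte scatter and strict singlets, then select live CD45+CD3+CD8+ cells. Avoid excluding on HLA-DR instead, as that also removes T cells.
3. Draw the CD14 threshold from a tube containing everything except that antibody.
4. For several initial drainages, work out cells per millilitre both with and without the positive events. Laboratories get differing results on how plentiful these cells are, so check your own fluid.

If you add functional assays, test the two fractions separately, since the stronger cytokine output seen in liver is not established in ascites. For the severity analysis, use the count that includes both.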